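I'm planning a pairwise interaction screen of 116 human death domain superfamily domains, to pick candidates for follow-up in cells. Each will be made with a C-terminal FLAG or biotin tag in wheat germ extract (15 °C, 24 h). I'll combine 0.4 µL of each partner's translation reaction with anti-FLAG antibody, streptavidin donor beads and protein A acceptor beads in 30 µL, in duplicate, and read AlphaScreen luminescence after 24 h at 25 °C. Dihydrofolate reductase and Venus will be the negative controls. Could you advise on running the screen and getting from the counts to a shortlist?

Both tag orientations give 13,456 combinations, or about 27,000 wells in duplicate. Pilot a known pair first, then put it and both negative controls on every plate. Keep free biotin low, handle beads in dim light, and seal plates well.

Yields will differ between domains, so could bright wells simply mark abundant proteins? Signal requires the beads to be brought together, and each reaction is diluted 75-fold, so abundance alone should give little. It can boost weak binding or stickiness, but a sticky domain will show across its row or column and against the controls. Uneven yields will reshuffle ranks and hide some poorly expressed pairs, which is acceptable when choosing candidates for testing in cells. You needn't equalise the proteins.

Divide each pair's mean by the higher of its two partners' negative-control signals, and start with a cutoff of roughly three- to fivefold. Shortlist pairs whose duplicates agree and that stand above their row and column medians, favour those positive in both orientations, and take those that repeat with fresh translations into cells.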